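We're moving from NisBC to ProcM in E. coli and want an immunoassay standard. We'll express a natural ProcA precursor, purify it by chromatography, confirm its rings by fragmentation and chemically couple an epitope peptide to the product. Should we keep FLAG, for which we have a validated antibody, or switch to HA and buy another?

Keep FLAG. Your question resembles a known trap, in which a charged addition changes how a molecule is recognised. Tags encoded in a lanthipeptide core are part of the substrate, so a FLAG reporter that NisBC cyclizes can fail with ProcM, while the more neutral HA can rescue it.

For that to happen, the tag must be present while the enzyme works. Yours arrives after the rings have formed and the peptide has been purified. ProcM sees only its natural precursor, so HA would gain you nothing in cyclization. Couple FLAG as planned, remove the free epitope peptide, and use your existing antibody.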